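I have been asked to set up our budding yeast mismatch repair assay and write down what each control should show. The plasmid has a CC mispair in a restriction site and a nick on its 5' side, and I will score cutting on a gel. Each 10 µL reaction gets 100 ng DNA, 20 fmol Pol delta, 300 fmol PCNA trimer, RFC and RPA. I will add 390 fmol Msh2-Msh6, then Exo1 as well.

My first instinct is to predict a steady background, since Pol delta can restore the site by strand displacement. But Msh2-Msh6 over PCNA trimer is 390/300 = 1.3, and that slight excess nearly abolishes displacement. It works through PCNA interaction and needs no mispair binding. So I predict product with one slow, flap-bearing fragment from the polymerase mix, almost nothing once Msh2-Msh6 is added, and normally sized fragments when Exo1 joins. I will judge Exo1 against the middle reaction. Subtracting the first would remove a background that Msh2-Msh6 has already suppressed.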